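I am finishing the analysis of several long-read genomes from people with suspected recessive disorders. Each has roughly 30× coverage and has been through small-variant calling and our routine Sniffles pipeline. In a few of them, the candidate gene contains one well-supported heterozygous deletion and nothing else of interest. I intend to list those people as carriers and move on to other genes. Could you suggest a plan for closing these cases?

Keep those genotypes undetermined, since default filtering can drop a larger deletion opposite the one you found.

First, view binned coverage across each gene and a few flanking megabases. Ratios to diploid baseline near 0.5, 1.5 and 2 suggest deletion, duplication and triplication. Rely on this for large gains, which may stay uncalled despite retuning or realigning.

Next, repeat Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. These values are permissive, so verify additions against coverage and junctions, then phase any pair.

Assign carrier status only where the other exons have normal dosage and no credible second variant emerges.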